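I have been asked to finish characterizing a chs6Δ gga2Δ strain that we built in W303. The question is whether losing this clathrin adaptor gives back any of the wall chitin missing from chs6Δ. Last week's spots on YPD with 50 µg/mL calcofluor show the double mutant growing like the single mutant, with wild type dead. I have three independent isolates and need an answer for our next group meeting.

That plate could be hiding partial restoration. Going to 100 µg/mL on YPD would not settle it, since trafficking defects can cause sensitivity there without extra chitin. I will keep 50 µg/mL and move to synthetic complete agar with 70 mM potassium phosphate, pH 7.0, added first so that the dye stays dissolved. I will compare dilutions against chs6Δ, with and without dye. Evidence across backgrounds is thin, so I will check that the plates inhibit chs6Δ apl6Δ and spare chs6Δ apl1Δ, then confirm my call by measuring chitin.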